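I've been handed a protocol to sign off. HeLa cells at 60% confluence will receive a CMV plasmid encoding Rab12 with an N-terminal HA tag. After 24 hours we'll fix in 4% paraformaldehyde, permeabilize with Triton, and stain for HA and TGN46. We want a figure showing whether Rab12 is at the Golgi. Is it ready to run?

The obvious fear with a tagged Rab is blocked prenylation, but that occurs at the C-terminus and our tag is at the other end. I'm more interested in the order of events: we immobilize everything, then try to pick out one subpopulation. When a protein shuttles between solution and a surface, and is made in excess, the dissolved copies can erase the contrast. Opening the cell afterward won't release them, since they're now tied to their surroundings.

Our Triton therefore comes too late to clear soluble Rab12. We could see uniform cytoplasm and wrongly report no Golgi association.

I'll amend the protocol, because cytosolic Rab12 can mask the Golgi pool regardless of which end bears the tag. Half the coverslips will be washed twice, unfixed, in chilled acetate buffer, then held on ice for 5 minutes in 40 µg/mL digitonin. This opens the plasma membrane while largely sparing internal ones. Next come a wash, 5 minutes in 5× buffer, a final wash and paraformaldehyde. Not every lab sees the same benefit, so I'll fix the other half as written, include untransfected cells, and check whether HA emerges over a normally shaped TGN46 compartment.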